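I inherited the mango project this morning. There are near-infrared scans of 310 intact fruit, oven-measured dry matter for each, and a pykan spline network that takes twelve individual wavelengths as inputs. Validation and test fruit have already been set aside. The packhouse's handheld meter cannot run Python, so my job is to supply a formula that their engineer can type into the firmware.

Do I need splines at all? They would have to be converted, and pykan's conversion can return good or useless formulas from identical runs, even when the seed is fixed and the network's score repeats. Individual wavelengths also tend to convert less faithfully than latent scores.

If I train with Chebyshev, power or Gaussian radial edges, the network itself is the formula. It may be longer, which firmware can tolerate. I'll pick the basis by cross-validation and set the seed before creating the weights. Each input gets scaled to [−1, 1] from its training range, and the meter must clip and flag readings beyond that.

I expect similar accuracy, but the evidence is limited, so I'll compare against conversion. That means ten seeds, with six identical reruns for at least three, including the worst and my favourite, saving every formula immediately. On validation fruit I'll check accuracy and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², for formula outputs e and network outputs n. Below about 0.5 provisionally means failure. The test fruit stay untouched until I've chosen.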